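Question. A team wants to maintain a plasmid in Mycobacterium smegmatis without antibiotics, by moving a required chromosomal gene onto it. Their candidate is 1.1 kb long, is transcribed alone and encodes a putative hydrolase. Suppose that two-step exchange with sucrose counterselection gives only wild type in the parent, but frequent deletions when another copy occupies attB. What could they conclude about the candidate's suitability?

Model answer. Polarity on downstream genes is the familiar objection, but this gene shares its transcript with none.

The weakness is that the evidence is a missing outcome, from an assay in which several things must go right. Such assays undercount, because a true positive can fail a condition unrelated to the question. Thus a protein preparation can pass a test for one immune receptor yet activate immune cells, probably because its contaminants use another.

Here the true positive would be a viable null, which is counted only if it arises, keeps up with its siblings and tolerates counterselection. Another copy could ease those stages while being unnecessary in ordinary culture. The team would then overrate the cells' dependence on the gene, and build a plasmid that could be lost freely.

Suitability is therefore unproven, since deletion only in a merodiploid is compatible with a fully viable null. They should transform the verified deletion strain with equal amounts of two differently loaded attB vectors, one empty and one carrying the gene, both with a marker unlike the resident one. They should select for that marker alone, on the intended medium at the intended temperature, and verify replacements by marker loss, PCR and Southern blot. Replacement only by the gene-carrying vector supports their choice. Similar yields per microgram mean that they have made a living null and need another candidate.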